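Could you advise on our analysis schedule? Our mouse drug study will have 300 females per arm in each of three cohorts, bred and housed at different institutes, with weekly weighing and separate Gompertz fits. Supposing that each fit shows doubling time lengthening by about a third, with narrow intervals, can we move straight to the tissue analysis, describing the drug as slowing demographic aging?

A classification drawn from fitted parameters makes me ask what was allowed to vary, since repeats conceal any influence that they all share. In membrane fusion assays, for instance, replicates can agree while swapping the fluorescent labels between vesicle populations changes the answer. Likewise, one mouse cohort can assign a survival benefit decisively to the Gompertz slope, and the next assign it elsewhere.

That trap requires the label to rest on an unrepeated cohort. Yours would have recurred, in direction and size, across three independent populations and facilities, which is the evidence that classification needs.

So yes, go ahead. Report the hazard ratios, baseline hazards and doubling times with their intervals, state that the drug slowed demographic aging in females under these conditions, and start the tissue work on schedule.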